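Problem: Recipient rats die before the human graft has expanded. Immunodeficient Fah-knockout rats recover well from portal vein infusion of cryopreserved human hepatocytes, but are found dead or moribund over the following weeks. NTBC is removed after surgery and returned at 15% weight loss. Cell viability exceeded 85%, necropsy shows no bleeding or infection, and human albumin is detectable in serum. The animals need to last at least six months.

Likely cause: Rescue comes too late. Rats survive only about ten days without NTBC, and their weight does not reliably track liver injury. Tightening the trigger still loses many animals, and a continuous low dose is also lethal within weeks.

Remedy: End each injury phase on a preset date.

1. Maintain rats on 5 mg/L NTBC in drinking water.
2. Give retrorsine, 30 mg/kg intraperitoneally, two weeks before transplantation.
3. From one week before transplantation, alternate **7 days at 0.2 mg/L with 4 days at 5 mg/L**.
4. Infuse 2.5 million hepatocytes and keep cycling until the experiment ends.

Weight loss or illness still justifies early rescue or euthanasia. Never prolong a phase because a rat looks healthy, since nine-day phases can kill about half.

Check: The evidence is limited, and the schedule's contribution has not been separated from those of dose and retrorsine. In a new colony, use small untransplanted groups to find an injurious but survivable concentration, then the longest phase tolerated repeatedly, judged by survival, ALT, AST and fibrosis.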